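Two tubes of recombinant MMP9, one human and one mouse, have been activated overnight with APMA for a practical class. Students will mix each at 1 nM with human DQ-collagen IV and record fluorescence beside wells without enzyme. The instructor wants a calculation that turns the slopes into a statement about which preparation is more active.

Cleavage relieves quenching, so initially slope = blank slope + k × enzyme concentration. The factor k depends on the enzyme and substrate together. On human collagen IV at 1 nM, expect a clear human signal, but a mouse k indistinguishable from zero even with active enzyme. That expectation rests on one report, so check it before class.

Ranking the preparations therefore requires something both cleave. Use 25 µg/ml DQ-gelatin for 30 minutes, find dilutions where rate is proportional to concentration, and compare k = (slope − blank slope) / enzyme concentration.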